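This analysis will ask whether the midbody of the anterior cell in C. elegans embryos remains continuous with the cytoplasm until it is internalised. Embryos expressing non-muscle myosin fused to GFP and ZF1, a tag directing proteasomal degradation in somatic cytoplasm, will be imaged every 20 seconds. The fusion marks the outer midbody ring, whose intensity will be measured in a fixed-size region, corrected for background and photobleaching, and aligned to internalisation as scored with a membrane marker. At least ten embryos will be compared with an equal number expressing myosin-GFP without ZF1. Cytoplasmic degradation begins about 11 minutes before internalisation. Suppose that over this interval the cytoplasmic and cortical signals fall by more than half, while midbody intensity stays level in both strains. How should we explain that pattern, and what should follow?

The falling cytoplasmic and cortical signals tell me that degradation is working, while the midbody pool escapes it. If I read that as separation from the cytoplasm and turned out to be wrong, where would the mistake lie?

The step the untagged control cannot test is access. Myosin might be so tightly packed in a still-connected midbody that it neither exchanges nor meets the ZIF-1 ubiquitin ligase. But this reporter marks the outer ring, away from the dense microtubule core, and that ring should face cytoplasm while the bridge is open. Cortical loss shows that assembly into actomyosin gives no general protection, although cortical myosin exchanges faster. To produce a level trace, packing would have to block both exchange and direct attack almost completely for 11 minutes, while more than half the surrounding reporter disappears. Slower loss seems plausible to me, but complete protection is much less so.

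I also wonder whether falling background could conceal a real decline. That could bias a fixed region slightly, but with local subtraction around a bright spot, it is unlikely to cancel a loss approaching half. Stable intensity in the untagged strain also argues against a general focus or bleaching artefact.

My reading is that the midbody is already sealed off from the cytoplasm by about the time degradation begins, some 11 minutes before internalisation. The likeliest explanation is abscission on both sides, releasing an extracellular remnant that is then engulfed. Its fluorescence should therefore persist through uptake, protected by membranes, and fade later as the phagosome matures. The trace gives a latest time for isolation, without dating the cut itself. I would follow up by impairing abscission, for example through ESCRT depletion, which should make the tagged ring lose signal and would directly test accessibility. Engulfment mutants should instead leave a fluorescent remnant stranded between the cells.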